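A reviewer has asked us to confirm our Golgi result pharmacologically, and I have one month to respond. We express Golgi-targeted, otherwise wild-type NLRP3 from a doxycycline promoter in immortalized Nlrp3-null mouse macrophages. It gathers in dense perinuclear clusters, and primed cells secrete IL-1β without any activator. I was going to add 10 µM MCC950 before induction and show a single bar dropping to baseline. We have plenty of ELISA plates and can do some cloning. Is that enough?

Run a full MCC950 titration together with four inhibitors that work differently, and start cloning a Walker A mutant now. Your single bar may barely drop. MCC950 keeps the NACHT domain closed, and clustering strong enough to activate NLRP3 seems to loosen that arrangement. Early dosing and an unmutated binding site do not prevent this. You might see mild inhibition with no clear dose trend, which the reviewer could mistake for NACHT-independent signaling.

First, document the phenotype with matched images and IL-1β measurements from primed, induced cells, with and without nigericin.

Next, set up MCC950 across 0.1–10 µM. For covalent inhibition, use oridonin across 0.5–2.5 µM and RRx-001 across 0.1–0.5 µM. Include CY-09, reported to target the ATP site, across 1.5–6 µM, and G5, which acts through deubiquitinases, across 0.3–1.25 µM. Apply the drugs, wait 30 minutes, add LPS and doxycycline, and harvest around 11 hours afterward. Divide each treated value by the same construct's vehicle value and multiply by 100.

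Show that your MCC950 inhibits both nigericin-stimulated wild type and R258W. The mutant is especially persuasive because it shares your trigger-free schedule and shows that constitutive activity alone does not cause resistance. Put the whole panel on a trimerized pyrin domain too. It has no NACHT domain, so exclude any concentration that suppresses it as affecting priming, viability or later steps.

Last, compare your fusion with its Walker A mutant. If disabling ATP binding eliminates release and the other drugs inhibit dose-dependently, tell the reviewer that signaling runs through NACHT despite any MCC950 resistance. If the drugs and the mutation all fail, consider that the tag may just be concentrating pyrin domains.

Describe the loosening as a likely explanation, since direct measurements are lacking, and make no claim about endogenous or human NLRP3.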